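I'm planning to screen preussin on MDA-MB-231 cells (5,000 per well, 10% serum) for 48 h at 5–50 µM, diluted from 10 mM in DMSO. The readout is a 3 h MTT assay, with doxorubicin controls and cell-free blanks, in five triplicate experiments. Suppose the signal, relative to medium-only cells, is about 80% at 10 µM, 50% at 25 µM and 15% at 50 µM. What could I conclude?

If this result proved wrong despite good doxorubicin controls and clean blanks, I would first suspect the solvent, because the reference cells receive no DMSO. Diluting a 10 mM stock gives 0.1% at 10 µM, 0.25% at 25 µM and 0.5% at 50 µM. The solvent therefore rises with the dose, and neither control would reveal its effect.

To explain the curve, though, 0.25% DMSO would have to halve the signal and 0.5% nearly abolish it. MDA-MB-231 cells in 10% serum generally tolerate those levels for 48 h. I would roughly expect no measurable loss at 0.1% and up to about 10% at 0.5%. Even allowing a 5% solvent loss at 25 µM and 10% at 50 µM, the corrected values would be about 53% and 17%. That barely moves the midpoint.

I would next ask whether the MTT signal could misrepresent the cells. Direct dye reduction by the compound would raise the signal, and should show in blanks containing it. Preussin could lower formazan production per cell, but nothing here suggests that this accounts for an 85% fall, and a look at the wells before adding MTT would show whether cells are actually missing. The real limit is that slower division and cell death both lower the signal, so 50% does not mean that half the cells died.

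I would conclude that preussin reduces the viable, metabolically active MDA-MB-231 population in a dose-dependent way, with an IC50 of roughly 25 µM by MTT at 48 h in 10% serum. DMSO is very unlikely to explain that, although I would include a 0.5% vehicle control to document it. Distinguishing killing from growth arrest would take cell counts against the starting number and a death marker, and claiming cancer selectivity would take a non-tumour comparison.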